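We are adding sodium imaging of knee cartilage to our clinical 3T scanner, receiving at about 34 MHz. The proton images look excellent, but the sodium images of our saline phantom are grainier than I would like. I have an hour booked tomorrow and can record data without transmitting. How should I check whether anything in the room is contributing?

Most people would first compare lights on with lights off, but lighting drivers can stay powered and interfere in both states. Ask facilities to identify the lighting breaker, possibly in the technical room, and confirm that you may switch it without disabling safety systems. With the phantom loaded, the door shut and gain and bandwidth fixed, repeatedly record sodium noise with lights on, switch off and breaker off. Use breaker-off as your reference. The evidence comes from one 7T deuterium installation, so let your measurements decide: scan with the breaker off unless the switch proves equally quiet.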